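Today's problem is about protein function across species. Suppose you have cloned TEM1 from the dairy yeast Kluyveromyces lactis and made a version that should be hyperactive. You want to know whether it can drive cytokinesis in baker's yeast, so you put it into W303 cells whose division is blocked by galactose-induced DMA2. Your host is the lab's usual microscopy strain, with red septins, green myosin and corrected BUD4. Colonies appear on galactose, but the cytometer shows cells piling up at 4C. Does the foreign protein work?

You can't grade it yet, because your host may be limiting it. W303 normally makes a truncated Bud4. We repair the gene to stabilize split septin rings for filming, but that repair can change rescue. Even baker's yeast's own hyperactive Tem1, which restores septin clearance and growth with either allele, restores division by cytometry only with the truncation.

So make BUD4 a variable. Build control, DMA2 alone, foreign TEM1 alone and the combination, each with repaired and native BUD4. Don't use a deletion, which clears septins by itself. Spot all eight, and follow their DNA into the second cycle, adding galactose thirty minutes before G1 release. Film the repaired four and both truncated DMA2 strains.

Now, within each background, confirm the block and ask four separate questions. Do septins leave? Does myosin constrict? Does 1C return? Do colonies grow? Only then compare backgrounds.

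Nobody knows why the allele matters, and your protein may behave differently. But if 1C returns with the truncation, you nearly dismissed a protein that does what the native version does.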